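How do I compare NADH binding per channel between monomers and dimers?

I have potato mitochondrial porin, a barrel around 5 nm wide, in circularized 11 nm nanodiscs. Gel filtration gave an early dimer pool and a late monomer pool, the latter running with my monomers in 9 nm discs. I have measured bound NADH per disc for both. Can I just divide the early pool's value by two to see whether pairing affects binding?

Measure channels per disc before dividing, because your labels may be swapped. Count barrels in cryo-EM class averages from each pool, and cross-check by doubling the porin-to-scaffold molar ratio from a calibrated gel. Then divide by those counts.

In such a crowded, closed belt, a second porin substitutes for lipid. Dimers can consequently run later than monomers and overlap monomers in smaller discs. That behavior has only narrow support so far, but if it applies here, your current labels would halve the monomer's binding per channel and double the dimer's.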